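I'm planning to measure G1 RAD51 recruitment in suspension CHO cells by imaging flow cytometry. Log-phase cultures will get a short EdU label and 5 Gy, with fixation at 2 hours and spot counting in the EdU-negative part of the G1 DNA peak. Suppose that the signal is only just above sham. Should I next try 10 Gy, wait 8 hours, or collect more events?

All three options keep a gate that is drawn well after the exposure. If cells can flow into a gate during the interval, a stronger signal may just mean that more of them have entered, or that they entered more badly damaged.

For you, the inflow would be cells irradiated in G2 or mitosis that then divide. Their daughters have G1 DNA content and no EdU. A longer wait gives them more opportunity, a higher dose gives them more breaks, and extra events only measure the mixture more precisely. In human fibroblasts this probably produces apparent G1 foci even 2 hours after 10 Gy. It needs checking in CHO cells before you optimise what may be an artefact.

Try a division block next, keeping the 2-hour recovery. Find the lowest nocodazole dose that makes shams accumulate mitoses without anaphases or telophases, beginning near 50 ng/mL. Run sham, 5 Gy and 10 Gy flasks with and without it, from an hour before exposure until fixation. Gate out mitotic and 4N events, and confirm that S/G2 spots survive the drug. Pursue the G1 signal only if it stays above its own sham with division stopped.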